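A wide stance and short steps look like obvious signs of weakness in a mouse with a compressed spinal cord. However, such mice can outswim others that walk better, probably because sore paws distort their gait. A measure with two influences can single out a group for the wrong one.

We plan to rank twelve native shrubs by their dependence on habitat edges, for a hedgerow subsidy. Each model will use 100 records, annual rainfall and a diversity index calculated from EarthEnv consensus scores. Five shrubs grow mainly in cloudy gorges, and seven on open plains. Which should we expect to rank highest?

This ranking also compares groups on a measure that can rise for two reasons, so one group may lead through circumstance alone.

- Abnormal gait matches a high diversity index.
- True weakness matches a real mosaic.
- Pain matches disagreement among source maps, which spreads scores across classes.
- The sensitive mice match the gorge shrubs, whose surroundings are probably mapped less well.

Expect the gorge shrubs to be pushed upwards, by an unknown amount. The subsidy could favour plants that have no need of edges.

Consensus values mix cover with agreement, so first check whether these shrubs' suitability falls with nearly every class. Map the largest land class score per pixel, and compare each shrub's sites with the background. Where suitable sites have low values, suspend the edge label. Real mosaics give low values too, and another index from these layers cannot separate the two, so settle the ranking with field surveys or independent, finer imagery.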